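Attaching dye to surface amines is meant to make virus-like particles visible. However, membrane vesicles shed by the same cells purify alongside them and can take nearly all the label. The preparation glows brightly while most of the intended particles carry little dye.

Measuring DNA from oocysts, the egg-like stage of the parasite Eimeria, is meant to show how much there is to sequence. In fresh samples little may be the parasite's, probably because host and bacterial DNA persists. Each bulk figure hides an uncounted contributor.

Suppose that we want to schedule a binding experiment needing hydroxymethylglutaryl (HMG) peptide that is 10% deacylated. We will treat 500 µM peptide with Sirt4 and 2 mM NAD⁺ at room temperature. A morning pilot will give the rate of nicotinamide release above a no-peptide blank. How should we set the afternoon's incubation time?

This timetable depends on reading an overall rate as the rate of one reaction, which flatters that reaction if another contributes.

| Total | Wanted | Also counted |
|---|---|---|
| Dye | Labelled particles | Vesicles |
| DNA | Parasite DNA | Probably host and bacterial DNA |
| Nicotinamide | Deacylation | NAD⁺ hydrolysis |

Stopping at 50 µM nicotinamide would therefore be too early. Cleaner material won't help here, because the substrate itself provokes the excess.

**What to learn:** HMG peptide stimulates Sirt4 to hydrolyse NAD⁺ without deacylation, so a no-peptide blank cannot correct it. Product is roughly 40% of nicotinamide, although acetyl peptide gives about 1:1.

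**What to do:** Provisionally allow time for 125 µM nicotinamide. Since the 40% comes from one peptide, measure product by LC-MS against standards at several pilot times, and schedule the stop for 50 µM deacylated peptide.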